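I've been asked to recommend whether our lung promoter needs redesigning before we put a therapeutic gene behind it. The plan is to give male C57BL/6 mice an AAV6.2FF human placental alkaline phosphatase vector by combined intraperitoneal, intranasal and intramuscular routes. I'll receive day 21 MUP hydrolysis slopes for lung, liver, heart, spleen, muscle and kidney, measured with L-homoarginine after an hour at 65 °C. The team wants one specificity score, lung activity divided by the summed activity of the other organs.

Kidney is in the denominator, and that could decide the whole recommendation. In these mice and this assay, kidney reads high after PBS alone. The heating and inhibitor don't get rid of it. If I simply add up the organs, activity unrelated to the vector will drag the score down, and I could send a perfectly good promoter back for redesign. Incomplete suppression of the usual kidney phosphatase would fit, as would a heat-stable mouse enzyme, but both are only candidates.

What I need most is a PBS group, with its kidneys assayed beside the treated ones. A clean blank or a quiet spleen tells me nothing about kidney, so I must request those animals before dosing starts.

Ahead of that, I'll test our setup on kidney and liver from about three untreated mice, using 30 µg protein per well, a buffer blank and placental phosphatase standards. Should the kidney slopes sit down with liver and buffer, kidney can enter the score like everything else.

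I also need tissue saved before it all goes into the homogenizer. Part of each kidney goes into paraformaldehyde for nitroblue tetrazolium and X-Phos staining, with PBS kidney and a known positive tissue processed together.

Then I can set my rules. If treated kidneys run above PBS kidneys and staining or reporter mRNA agrees, I have real off-target expression, and it counts against the promoter. If both groups run similarly high and nothing stains, I'll call it background and calculate lung/(liver + heart + spleen + muscle). I'll explain the missing organ and attach the staining, noting that kidney has no quantitative result and might still express weakly. If the controls never arrive, kidney goes down as unresolved and can't justify a redesign.

I'll request the PBS mice and fixed tissue today, and count kidney against this promoter only if both lines of evidence support it.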